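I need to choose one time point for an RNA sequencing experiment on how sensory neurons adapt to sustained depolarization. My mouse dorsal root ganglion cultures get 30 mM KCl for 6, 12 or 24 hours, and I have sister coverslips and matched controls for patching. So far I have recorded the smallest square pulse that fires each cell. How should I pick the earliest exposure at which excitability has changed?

Most people would pick the first shift in pulse threshold, but that could miss the adaptation entirely. Abrupt pulses can outrun sodium channel inactivation, so a weakened neuron may still spike once.

At each time point, also give every cell 1 s ramps, raising the peak by 10 pA up to 1 nA. Keep cells that fire only to pulses, scoring their ramp threshold as above 1 nA. Then count spikes during 1 s steps at one through four times pulse threshold. Sequence the earliest exposure that raises ramp threshold or ramp failures over controls, with lost repetitive firing as support.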